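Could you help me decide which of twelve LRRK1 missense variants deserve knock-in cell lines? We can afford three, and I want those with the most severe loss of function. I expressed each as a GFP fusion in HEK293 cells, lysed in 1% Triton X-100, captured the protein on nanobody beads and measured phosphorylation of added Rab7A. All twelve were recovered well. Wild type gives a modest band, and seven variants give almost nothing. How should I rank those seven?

Repeat the assay with CHAPS lysis before you commit to any lines. LRRK1 isolated from 1% Triton has low activity even when recovery is normal. With wild type already faint, a partly active variant and a dead one can both disappear into background. Lysis in 0.3% CHAPS or 1% digitonin keeps activity nearer that of recombinant enzyme, and CHAPS is cheaper.

1. Make 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. Add fresh 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.
2. Take wild type through the following steps first, lysing matched dishes in CHAPS and Triton. Evidence for the detergent effect is limited, so establish its size in your hands.
3. Lyse on ice for 10–20 minutes in about 0.5 mL per 10 cm dish. Spin at 17,000 × g for 10 minutes at 4 °C.
4. Mix 1 mg of lysate with 10 µL of nanobody beads for two hours in the cold.
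5. Wash twice in HEPES buffer with 500 mM NaCl, once with 150 mM NaCl and once in kinase buffer, all without Triton.
6. Incubate with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Include recombinant LRRK1 as a benchmark and kinase-inactive LRRK1 for background.
7. Blot for phospho-Ser72, total Rab7A and LRRK1. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal.
8. Run all twelve variants from independent transfections, subtract background and express each relative to wild type. Choose your three from those that remain consistently lowest.

When you later blot cellular phospho-Rab7A in the knock-in lines, Triton is suitable. CHAPS extracts only about half as much Rab7A, so keep one detergent throughout that comparison.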